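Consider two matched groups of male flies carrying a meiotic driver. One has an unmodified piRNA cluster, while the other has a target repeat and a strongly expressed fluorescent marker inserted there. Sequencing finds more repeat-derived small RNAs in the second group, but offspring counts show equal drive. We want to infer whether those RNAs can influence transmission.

Concluding that they cannot would equate abundance with activity. Reads measure active plus inactive RNAs, A + I, whereas drive responds only to A. If the marker's promoter diverts added RNAs into I, an unproven but possible mechanism, reads rise while drive stays constant. Larger samples cannot separate the terms.

Therefore, remove the marker by Cre/loxP or editing, verify by PCR, and remeasure RNAs and drive beside both original groups. Corroborate by increasing native-locus RNAs, accepting Kipferl loss only when replicated sequencing confirms that increase in the assayed genotype's testes.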